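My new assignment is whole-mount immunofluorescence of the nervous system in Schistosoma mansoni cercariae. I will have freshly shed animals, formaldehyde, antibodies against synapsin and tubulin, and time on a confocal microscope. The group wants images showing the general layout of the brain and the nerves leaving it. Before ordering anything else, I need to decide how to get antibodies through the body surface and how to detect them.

Most people would reach for a short fix, a few minutes of Proteinase K and a post-fix. In cercariae, that sequence impairs synapsin staining. Even five minutes at 2 µg/mL often abolishes tubulin labeling of nerves while sparing that of protonephridia. I could collect handsome images with the system I want missing from them. My most important choice is therefore to drop the whole treatment.

For synapsin, I will do the following.

1. I will fix for 2 hours in formaldehyde at a final 4% in artificial pond water.
2. I will permeabilize for 20 minutes in PBS with 1% SDS, without digesting or post-fixing.
3. I will rinse, block and incubate with the monoclonal raised against Drosophila synapsin.
4. After washing, I will apply peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature.
5. I will wash for 2 hours and develop with fluorescein tyramide at 1:50. This separates signal from background better than an Alexa Fluor secondary does.

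I expect to see the cephalic neuropil, cords and commissures. The recipe works, but it has not been shown to beat the alternatives, and I cannot say how much the longer fix and the SDS each contribute.

For neural tubulin, I will keep the ordinary 20–25 minute fixation and skip the digestion step, including the SDS in its buffer and the fixation that follows it.

It is tempting to write that the protease destroys the epitopes. That is likely, but the detergent or second fixation could be responsible instead. The synapsin recipe works in any of those cases, so I need not settle the matter first.

If someone later wants flame cells to stand out, I will digest a separate tube for them. For this job, I am ordering the tyramide reagents and keeping every nerve sample undigested.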